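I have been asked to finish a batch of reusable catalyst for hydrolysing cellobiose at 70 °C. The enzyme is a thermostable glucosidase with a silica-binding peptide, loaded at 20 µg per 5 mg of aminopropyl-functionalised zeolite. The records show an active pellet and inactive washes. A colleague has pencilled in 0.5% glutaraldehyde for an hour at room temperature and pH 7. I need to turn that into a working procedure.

A hasty switch to a much stronger dose could cost me activity and clump the powder for no benefit. Concentrations near 10% can be needed when tagged enzyme sits on bare zeolite and is treated briefly in the cold. There the surface has no amines, so scattered proteins stay on permanently only if they become linked to one another.

My support carries aminopropyl groups. Each enzyme already lies against amines to which glutaraldehyde can attach it, so I do not depend on a protein network. The pencilled recipe is an ordinary one for such a support, and I will follow it.

First I will wash the loaded particles in phosphate at pH 7, measure their starting activity and put some aside untreated. For each 5 mg, I need 100 µL of 0.5% reagent. The stock volume is 100 × 0.5 ÷ 25, so I will add 2 µL of 25% glutaraldehyde to 98 µL of buffer in the hood. After an hour of mixing at room temperature, I will wash three times with 500 µL.

As a routine check, treated and untreated samples will go through three five-minute rounds of 1 M betaine, pH 6, on the bench. An aminated surface can also hold protein by charge, so if the untreated sample releases nothing, I will try adding salt before trusting the test. Then I will assay the liquids and pellets against the starting value. Only activity released from the treated sample would justify more crosslinker. A low total would instead make me look at inactivation or diffusion, and any adjustment would come from a fresh titration on this support.

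Last, I will follow glucose production from cellobiose over successive runs at 70 °C, with the untreated particles alongside to show whether the treatment pays off. The batch goes ahead at 0.5%.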